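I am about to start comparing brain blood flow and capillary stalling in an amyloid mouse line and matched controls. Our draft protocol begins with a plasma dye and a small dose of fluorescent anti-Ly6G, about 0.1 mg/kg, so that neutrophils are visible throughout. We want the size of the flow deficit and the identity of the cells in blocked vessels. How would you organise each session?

The most important change is to move the antibody to the end. A dose too small to deplete neutrophils can still raise flow in amyloid mice, probably by making the cells less adhesive. Controls have hardly any stalls to lose, so your draft risks measuring a partly rescued model against unchanged controls.

1. Inject the plasma dye alone and record resting flow. Use these values for the deficit you report.
2. Count stalls as stationary dark shadows in the bright plasma.
3. Give anti-Ly6G to identify the stalled cells. Treat counts and durations from this point as possibly too low, because some cells may have been released even while others remain stuck.
4. Keep following flow in the same regions for your normal session length. Do this in both genotypes, giving some animals vehicle or isotype antibody instead to account for drift.

The low-dose evidence is slim and findings differ among laboratories. Check whether your line responds by testing the genotype-by-treatment interaction in the data from step 4.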